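Suppressing something seldom removes all of it, and what is left can be amplified. I keep meeting this in my reading.

Soil given a sterilising dose of radiation may still harbour a few resistant bacteria. With water and time they can become numerous enough to pass for growth of an experimental strain.

In brain tracing, cells that should exclude a rabies tracer sometimes light up and masquerade as connected neighbours. Faint, unintended production of the entry receptor is probably enough to let it in. In both fields, the supposed zero needs measuring.

Now for my own job.

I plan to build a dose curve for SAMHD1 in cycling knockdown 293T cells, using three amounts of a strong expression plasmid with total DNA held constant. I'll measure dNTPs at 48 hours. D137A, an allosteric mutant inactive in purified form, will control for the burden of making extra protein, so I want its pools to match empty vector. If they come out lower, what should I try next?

I am relying on one substitution to abolish an activity, just as others rely on radiation or a genetic switch. Leftover hydrolysis would be my survivors or stray receptor. The amplifier might be protein abundance, though that is conjecture, and nothing here replicates. I could blame real enzyme activity on expression stress, waste time on gentler transfections and subtract away part of the true effect.

D137A can remain partly effective in cells, leaving pools between empty vector and wild type. Since reports conflict, I need my own test. I'll put the catalytic mutant D207N beside it at the highest plasmid dose, with equal expression confirmed by blot. If D207N matches empty vector while D137A stays low, I'll treat D137A as partly active and use D207N as the null throughout the curve.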